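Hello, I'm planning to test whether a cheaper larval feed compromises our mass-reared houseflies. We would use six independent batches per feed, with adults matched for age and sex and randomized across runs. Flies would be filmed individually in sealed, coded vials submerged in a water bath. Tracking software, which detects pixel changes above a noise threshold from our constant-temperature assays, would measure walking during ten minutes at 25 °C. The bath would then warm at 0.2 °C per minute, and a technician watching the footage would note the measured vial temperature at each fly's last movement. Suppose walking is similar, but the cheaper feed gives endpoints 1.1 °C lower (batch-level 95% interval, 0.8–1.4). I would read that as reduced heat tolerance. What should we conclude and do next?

Your flies enter the vials carrying whatever the larval feed gave them, possibly including smaller bodies and fewer reserves, so the question is whether anything besides heat failure could make them stop earlier.

Smaller flies change fewer pixels, and software could miss their final twitches. However, your software only measures walking at 25 °C, under the constant conditions its threshold came from. The endpoint is scored by a person watching coded vials, so neither that threshold nor knowledge of the feed explains the gap. Generally sluggish flies might also stop early, but similar baseline walking argues against that, and severe heat normally provokes agitation and spasms even in quiet flies.

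Next comes the warming. Small flies equilibrate faster, but at 0.2 °C per minute, a gap of 1.1 °C would require thermal lags differing by five and a half minutes, which is implausible for houseflies. Measuring vial temperature takes care of any lag behind the bath.

From general knowledge, I would expect endpoints around the mid-forties, meaning nearly two hours in a sealed vial. Several millilitres of air should supply enough oxygen for one fly over that time. Water and fuel will also be spent, and poorly provisioned flies may suffer more. That could contribute to the difference, but it would be a reason why they fail sooner during gradual heating, so your reading would still hold. It only means that the gap need not be identical in a sudden heat shock.

Finally, the endpoints become batch comparisons. You have six independent batches per feed, randomized across runs, so a bath drifting between days or individual flies being counted as independent cannot readily explain the interval.

Given that result, I would be fairly confident that the cheaper feed reduces heat tolerance under this ramp by about 1.1 °C, plausibly 0.8 to 1.4 °C, with no detected change in walking at 25 °C. Run the experiment as planned, and if those numbers emerge, keep the current feed wherever the flies must withstand heat.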